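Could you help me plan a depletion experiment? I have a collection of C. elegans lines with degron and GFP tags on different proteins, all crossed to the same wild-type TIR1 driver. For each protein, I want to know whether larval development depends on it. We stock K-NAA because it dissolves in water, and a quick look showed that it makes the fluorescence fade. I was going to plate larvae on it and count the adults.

IAA and K-NAA can produce different outcomes in the same strain, ranging from a shift in arrest stage to arrest on one and none on the other. Fading fluorescence does not tell you which will have more effect, so K-NAA alone could make you miss a required protein.

1. Give every line four separate treatments: 4 mM IAA, its ethanol control, 4 mM K-NAA, and unsupplemented medium. This matters most. A 400 mM IAA stock diluted 1:100 calls for a 1% ethanol control. Start at 4 mM because lower IAA doses can miss phenotypes.
2. If plates are scarce, begin with one auxin and take every negative or weak result to the other.
3. Give the TIR1-only parent all four treatments to check toxicity. A line known to arrest will validate the plates, though it cannot tell you which auxin suits another protein.
4. Follow at least 100 synchronized animals per treatment, starting exposure at the same stage. Record stage and percent arrest daily until day four, so that slow growers are not counted as arrested. Examine the gonads of any adults.
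5. Image several tissues after two hours or more. Depletion can take that long if the TIR1 construct carries a degradable reporter.
6. Call a protein required if either auxin reproducibly causes arrest while controls stay healthy, whatever the other does.
7. Reserve "no requirement detected" for normal development with verified depletion on both. If GFP persists or cannot be measured, a negative is inconclusive. Confirm important negatives with a null allele, since invisible traces of protein may be enough.

The auxins have been compared on few proteins, and it is unknown why or how often they disagree. Keeping both results side by side will show whether they do in your collection.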